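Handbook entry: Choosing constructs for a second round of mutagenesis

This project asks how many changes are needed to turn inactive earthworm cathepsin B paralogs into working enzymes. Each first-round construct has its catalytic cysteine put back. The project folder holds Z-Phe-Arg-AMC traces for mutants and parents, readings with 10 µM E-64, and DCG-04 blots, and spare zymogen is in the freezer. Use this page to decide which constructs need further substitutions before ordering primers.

A paralog with its cysteine restored can be active while resisting E-64, escaping probe labeling, and rapidly digesting itself. Sorting constructs by inhibition could therefore send working enzymes for needless repair.

1. Align each paralog with active relatives to anticipate misleading tests. Losing Glu245 can prevent Z-Arg-Arg-AMC cleavage, while changes at His110, His111, or Asp224 may weaken CA-074 binding.
2. Prepare mutant and parent identically, because their comparison decides the outcome. Include substrate blanks, a pepsin-only mock, unprocessed zymogen, and an active relative.
3. Run an activation time course with immobilized pepsin at pH 4 and room temperature. Sample densely at first, since activity may peak within minutes. Stop with 10 µM pepstatin A, spin out the beads, and assay immediately.
4. Start with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in 200 µL of citrate-phosphate buffer. Read for thirty minutes at room temperature and take initial slopes. Scan pH, because the optimum may have shifted.
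5. Characterize E-64 and CA-074 sensitivity from 0.01 to 100 µM. Preincubate inhibitor and vehicle wells for fifteen minutes each, so decay cannot mimic inhibition. Divide inhibited by vehicle slopes after subtracting blanks.
6. Score rescue when cleavage is reproducible and rises with processing and concentration while parent and mock remain at background. Similar activity in the parent suggests contamination.
7. Confirm with protein digestion in pepstatin and an independent preparation. Check by gel that the parent was processed and survived, since otherwise its silence means nothing.
8. Record rescued constructs as needing only the cysteine, whatever their inhibition or labeling. Consider further substitutions for those that stay inactive with valid controls.

The evidence for these settings is narrow, and the structural explanations are inferred, so establish timing and sensitivity for each construct. Some may be fully inhibited.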